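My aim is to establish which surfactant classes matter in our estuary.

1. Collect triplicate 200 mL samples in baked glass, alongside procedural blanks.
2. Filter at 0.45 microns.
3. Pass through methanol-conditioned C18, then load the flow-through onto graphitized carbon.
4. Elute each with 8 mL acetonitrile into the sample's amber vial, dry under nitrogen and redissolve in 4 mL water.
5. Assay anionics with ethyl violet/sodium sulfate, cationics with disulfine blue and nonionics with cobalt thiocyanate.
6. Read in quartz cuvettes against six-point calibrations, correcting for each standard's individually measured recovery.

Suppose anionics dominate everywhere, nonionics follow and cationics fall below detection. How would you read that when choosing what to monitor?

Reducing 200 mL to 4 mL gives a fiftyfold concentration, so an illustrative 10 µg/L of cationic surfactant becomes 0.5 mg/L, which should be within reach of a dye assay. Cartridge overload is unlikely, since micrograms of surfactant and roughly a milligram of natural organic matter meet sorbents that typically hold several milligrams or more. Most sea salt passes through, and procedural blanks cover laboratory contamination. Incomplete elution is possible, but the measured recoveries should reveal serious losses of each standard.

The greater difficulty arises because both eluates enter one vial. Disulfine blue detects cationics by forming an extractable ion pair, and anionic surfactants compete for those same cations, often much more strongly than the dye. As a rough example, 100 µg/L of anionics and 10 µg/L of cationics would give about 15 µM and 1.5 µM in the extract. That tenfold excess could tie up most of the cationics and leave almost no colour. The reverse interference would lower the anionic result by only about a tenth. The reported pattern could therefore appear whether cationics were absent or present at meaningful levels. Recoveries measured on individual standards cannot correct this, because the competing class is missing from those tests.

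Filtration also removes cationics bound to suspended particles. This is acceptable for a dissolved-phase survey, but it limits conclusions about the whole estuary. Cobalt thiocyanate responds differently to different ethoxylate chain lengths, so the nonionic result is an approximate standard equivalent, though still useful evidence of presence.

The results support monitoring anionics and nonionics, but cationics should be treated as undetermined and kept on the list. Before dropping them, spike a low level of cationic standard into real extracts and, if its response is suppressed, remeasure after anion-exchange cleanup or by LC-MS. Masking is quite likely under these conditions, while the true cationic concentration remains unknown.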